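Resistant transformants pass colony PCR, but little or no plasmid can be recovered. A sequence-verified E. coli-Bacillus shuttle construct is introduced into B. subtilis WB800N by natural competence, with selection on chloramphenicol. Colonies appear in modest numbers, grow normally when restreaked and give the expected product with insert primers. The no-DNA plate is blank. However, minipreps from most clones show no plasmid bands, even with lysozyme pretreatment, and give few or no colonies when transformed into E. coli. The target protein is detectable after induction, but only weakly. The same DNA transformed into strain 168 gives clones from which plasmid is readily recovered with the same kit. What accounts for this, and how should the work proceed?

The construct has most likely integrated into the chromosome. WB800N carries a pBR322-derived plasmid at ispA, omitted from its usual genotype, containing bla, the ColE1 origin, much of tetA and a cat gene disrupted by neo. A vector sharing any of these can recombine there, particularly during natural competence, when DNA enters as single strands and rebuilding a plasmid usually needs rare multimers. A single crossover gives resistant, PCR-positive cells with no free plasmid, and the lower gene dosage would explain the weak expression. Strain 168 lacks those sequences, so the construct establishes as a plasmid.

Test this by long-range PCR from the chromosome on either side of ispA into your insert. Use untransformed WB800N and pure plasmid as negative controls, and avoid bla or ColE1 primers, which also bind the host. If the locus map is uncertain, long-read sequencing and de novo assembly of one clone and the parent is more direct. The less likely alternative is free plasmid at very low copy number or poorly extracted from this host, which would leave the locus intact. Insert PCR cannot distinguish these cases.

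For the quickest recovery, return to the minority of clones that yielded plasmid. Restreak them and run uncut and digested minipreps beside the original plasmid and a host-only prep. E. coli rescue is weaker evidence, since rare excised circles also transform. Check that the clones lack integration junctions, and compare expression. Freeze the best immediately, and recheck the plasmid if yield falls. If none passes, retransform with multimer-rich DNA from recA-positive E. coli or your 168 transformants, or use electroporation, which delivers intact double-stranded circles. Screen about a dozen clones and keep chloramphenicol at 5 µg/mL, since raising it can select amplified integrants.

The lasting fix is to remove the homology by using a markerless protease-deficient host such as KO7, deleting wprA too if you need all eight protease deletions. Replacing the vector's cat cassette would still leave bla and ColE1 available for recombination. Alternatively, stay with 168 if the protein survives in its supernatant.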